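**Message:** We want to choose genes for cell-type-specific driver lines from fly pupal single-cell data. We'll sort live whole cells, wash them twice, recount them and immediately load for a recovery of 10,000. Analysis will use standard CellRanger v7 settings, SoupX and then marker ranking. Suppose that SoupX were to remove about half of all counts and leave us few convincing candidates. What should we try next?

**Reply:** The common reaction would be to make a cleaner suspension, but freshly sorted, twice-washed cells are unlikely to owe half their RNA to the surrounding fluid.

Consider instead that your correction trusts an earlier, automatic decision about what is a specimen. A method that measures stray signal in specimens has no reason to doubt the blanks handed to it under that label. It can read them as evidence of widespread contamination and then overcorrect everything.

CellRanger v7 sometimes labels many more barcodes as cells than the loading supports. With those low-UMI extras included, SoupX can return several times the estimate it would otherwise give, probably because they consist largely of ambient RNA. The resulting subtraction would eat into real expression, and you could overlook good driver genes.

I would go back to the same reads. See whether the calls exceed 10,000 by thousands, and whether a histogram of their log UMIs has a separate peak on the left. If both hold, rerun with `--force-cells=12000`, since `--expect-cells` won't enforce a limit. A piece of the left peak should still show. If it doesn't, move to 14,000 so that you aren't sacrificing real cells.

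Next, cut at the lowest point between the peaks, chosen anew for each library, sparing any cluster with markers of its own. Recluster, check that SoupX's estimate is stable at neighbouring caps, and only then correct the counts and rank your candidates again.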